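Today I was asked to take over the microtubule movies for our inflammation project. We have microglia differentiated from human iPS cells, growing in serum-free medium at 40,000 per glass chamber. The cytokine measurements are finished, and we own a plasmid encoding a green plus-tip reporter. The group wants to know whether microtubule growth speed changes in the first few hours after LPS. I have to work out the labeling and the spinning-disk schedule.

Comets appear when a fluorescent protein binds briefly to growing microtubule ends and falls off the older lattice behind them. To see them, I need enough reporter to mark the tips without filling the cytoplasm. Delivery is therefore my first decision.

There is one setting where reaching for mRNA or an evolved capsid is usually wasted effort. Shake-off microglia from newborn mice, kept in serum, can express single-stranded AAV-DJ with a CBh promoter within two days at 5 × 10^4 genomes per cell. Even that comes from one lab, with mixed experience elsewhere, so anyone using it should pilot it.

Our cells are human and serum-free. Permissiveness depends on the cells and their surroundings, so I have no grounds to borrow that dose or timetable. The conventional choice of mRNA is sensible here, and I will go ahead with it.

1. I will order the reporter as capped, polyadenylated, nucleoside-modified mRNA, purified to limit innate immune stimulation.
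2. I will leave the cells in their usual medium, because adding serum would change the state we have already characterized.
3. In spare chambers, I will try the transfection reagent's recommended RNA amount and two lower amounts.
4. I will look after about six hours and again the next day, counting fluorescent and surviving cells. I will keep the lowest amount, and a time point, at which I can follow individual comets in five-minute movies.
5. I will compare untreated, reagent-only and transfected cells by qPCR for IL1B, PTGS2 and an interferon-responsive gene such as IFIT1. LPS-treated chambers will show whether the assay works and whether transfected cells still respond.
6. I will film LPS and vehicle chambers at matched times after transfection, since reporter levels rise and fall, and compare speeds across independent differentiations.

If transfection upsets the cells, I will pilot a specialized capsid and measure how long it takes to express.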